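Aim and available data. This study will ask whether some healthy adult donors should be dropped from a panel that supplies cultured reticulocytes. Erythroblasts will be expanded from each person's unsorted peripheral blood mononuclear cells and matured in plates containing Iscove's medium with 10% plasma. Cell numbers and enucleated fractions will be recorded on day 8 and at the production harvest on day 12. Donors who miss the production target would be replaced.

No donor will be excluded on results from Iscove's medium alone. Roughly a quarter enucleated is ordinary in that base on day 8, despite the plasma. Human plasma-like medium (HPLM) gives over half, and more cells, so an apparent donor failure may reflect the medium.

Each donor's erythroblasts will be divided between both bases at equal density. Both arms will receive 10% plasma, 500 µg/mL holo-transferrin, 3 U/mL erythropoietin, 10 µg/mL insulin and 4 U/mL heparin. They will be refreshed on days 3 and 6 and handled identically afterwards.

The outcome will be reticulocyte yield, calculated as cell count times the CD235a-positive, DRAQ5-negative fraction. Counts will exclude extruded nuclei below 7 µm, and cytospins will confirm scoring.

Yields will be compared within donors on both days. Day 12 will govern the decision, because whether Iscove's medium catches up is unsettled. Equal yields then will mean that HPLM adds only speed. If HPLM yields more across donors, production will switch and eligibility will be judged in HPLM. Poor yields in both will prompt examination of cells and supplements before any exclusion.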